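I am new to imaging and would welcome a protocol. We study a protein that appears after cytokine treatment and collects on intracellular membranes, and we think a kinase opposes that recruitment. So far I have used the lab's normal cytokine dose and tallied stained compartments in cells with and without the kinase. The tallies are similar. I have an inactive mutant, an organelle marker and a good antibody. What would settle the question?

The decisive changes are to use much less cytokine and to measure how much protein each compartment holds. Routine doses are usually chosen for a strong signal, and may produce more target than a limited pool of kinase can control. Tallies also overlook compartments that have faded but remain visible. Extra replicates repair neither weakness.

1. Map the response in control cells. For IFNγ, a suitable series is 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours. Follow both total protein and membrane signal.
2. Select the smallest dose you can quantify confidently and one or two more below the plateau. Expect that you may need several hundredfold less than usual. Carry your normal dose along as a reference.
3. Set up active kinase, inactive mutant and empty vector at every selected dose. Verify that they express similar amounts of target.
4. Identify compartments from the organelle marker alone, beginning with 20–40 per condition in each experiment.
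5. Hold exposure constant and below saturation, and record target intensity after background subtraction. Display the distributions beside your tallies.
6. Work out the reduction, 1 − (mean active intensity / mean control intensity), separately for each dose and experiment. Base confidence intervals on independent experiments.
7. Test phosphorylation directly, for instance with a phosphospecific antibody validated in cells lacking the target. Modification may be evident even where loading holds steady. Include a known partial inhibitor, if available, to demonstrate sensitivity.

A loss that needs catalytic activity and shrinks with increasing cytokine suggests your original conditions hid the effect. Unchanged intensity across the responsive doses makes a convincing negative.

The evidence behind this approach is narrow, and target excess is an unproven explanation, so locate the window yourself for each cell type and regulator. Powerful inhibition can remain visible under strong induction. A kinase that works only near threshold is therefore unlikely to be the sole cause of a high-dose phenotype.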